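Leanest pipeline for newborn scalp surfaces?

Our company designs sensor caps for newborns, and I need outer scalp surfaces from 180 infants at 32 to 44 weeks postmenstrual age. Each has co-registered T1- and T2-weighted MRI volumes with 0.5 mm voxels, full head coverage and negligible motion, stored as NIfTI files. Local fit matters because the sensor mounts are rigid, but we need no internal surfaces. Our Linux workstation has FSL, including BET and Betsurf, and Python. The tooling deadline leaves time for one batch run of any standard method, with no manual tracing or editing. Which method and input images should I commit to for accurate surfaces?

The thing you need is the boundary between skin and air, so it helps to follow that boundary from the scan to the finished mesh. In a T1 image, air is dark, skin gives moderate signal, and the fat just beneath is bright. With 0.5 mm voxels and negligible motion, that edge is already well recorded. The youngest infants have little fat, but their skin should still stand above background noise.

BET and Betsurf reach the edge indirectly. They find the brain, use a registration to an adult template, and search outward for skull and scalp. In a newborn those layers are very thin and interrupted by fontanelles, so the search risks choosing the wrong edge. The result is then fitted with a smooth mesh, which can discard local shape that a rigid mount must accommodate. Supplying T2 mainly helps locate the skull, which you do not need.

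Thresholding simply keeps voxels brighter than air and assumes no anatomy. A high cutoff would trace fat and lose skin, so it should be set from each scan's background noise, ignoring any zero padding. This also makes uneven coil brightness less troublesome. Dark bone leaves internal gaps, but filling removes them once the neck is capped. Keeping the largest connected piece discards stray specks, and ordinary foam padding gives almost no signal.

The last places to lose shape are cleanup and meshing. Heavy closing would bridge the folds behind the ears, and ordinary smoothing shrinks the head, so both need a light touch. Applying the NIfTI affine converts the vertices to millimetres.

Commit to thresholding the T1 images in Python. Set each cutoff clearly above background noise, keep the largest component, close gaps with a 1 mm radius, cap the neck and fill holes. Run marching cubes, apply the affine and finish with light Taubin smoothing, which limits shrinkage. I am fairly confident this will give better local fit than Betsurf.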